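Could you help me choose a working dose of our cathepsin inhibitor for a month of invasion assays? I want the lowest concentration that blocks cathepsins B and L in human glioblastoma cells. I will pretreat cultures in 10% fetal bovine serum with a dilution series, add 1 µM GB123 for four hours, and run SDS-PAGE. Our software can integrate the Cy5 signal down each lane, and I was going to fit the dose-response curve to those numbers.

A quick fit to those totals would overstate how much active enzyme is present and could send you into the invasion assays with the wrong dose. Under your conditions, GB123 labels a strong band near 66 kDa as well as the cathepsins. This band, which seems to be serum albumin, also labels strongly with GB125, an analog that lacks the reactive warhead. It stays on a denaturing gel, and your software would count it as uninhibited protease.

How that band responds to inhibitor pretreatment isn't established, so don't treat it as a fixed baseline under the curve. Keep it out of the measurement altogether.

1. Prepare the dilution series and a vehicle control, and label them with GB123 as planned.
2. Label an additional vehicle culture with GB125 at the same concentration and for the same time, with the same washes.
3. Run equal protein from all samples, placing the two vehicle samples next to each other. Mark any band that is strong in both as background. Expect the one at 66 kDa, and don't discard the control because of it.
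4. Replace the whole-lane regions in your software with one small region for cathepsin B and another for cathepsin L. They run well below the background band and disappear when the enzymes are inhibited. This change does the most for your result.
5. At each dose, calculate percent activity remaining = 100 × band intensity with inhibitor / intensity of the same band with vehicle.
6. Fit a separate curve for each enzyme.

The quenched probe GB119 would reduce the upper band to a weak one, but it labels little or no cathepsin B in cultured cells and so cannot tell you whether both targets are blocked. Run the titration with GB123, and take forward the lowest dose that gives the inhibition you need on both curves.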